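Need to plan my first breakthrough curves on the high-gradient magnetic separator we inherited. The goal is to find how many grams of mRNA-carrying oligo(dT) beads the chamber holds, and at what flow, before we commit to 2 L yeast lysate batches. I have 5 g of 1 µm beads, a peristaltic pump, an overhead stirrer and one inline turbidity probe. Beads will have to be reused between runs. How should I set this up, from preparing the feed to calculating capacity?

I'd run three flows at one concentration of RNA-loaded beads in your actual binding buffer, and define working capacity at 5% breakthrough. Loaded beads can clump within minutes in stirred deionized water, yet stay single in high-salt buffer containing SDS. Clumps are easier to capture, so water can flatter the separator.

Keep 0.5 g as an untouched reference and suspend the rest at 2 g/L, giving 2.25 L. Stir without a vortex and keep tubing short. Calibrate the probe from about 0.02 to 2 g/L, checking the stock by dry weight on water-rinsed samples. Mount it at the outlet, and use a bypass to read the feed before and after each run. Check the feed under a microscope every five minutes, since clumping lowers turbidity and distorts the curve.

Prime upward to clear air, measure holdup with a salt tracer, and check flow by timed collection. Start at a superficial velocity of about 10 m/h (roughly 17 mL/min per cm² of chamber cross-section), then try half and double that. With the field on, feed in a single pass until the outlet reaches at least half the feed concentration, collecting all effluent. Immediate leakage suggests excessive flow or channeling, while a later rise means the matrix is filling.

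Between runs, backflush in fast pulses with the field off and recover the beads magnetically, aiming for 95% recovery. Stored beads clump even in buffer, so redisperse before every run. Try one minute of probe sonication per 400 mL at about 20 W delivered, then check for clumps. Repeat your first condition last to reveal any drift from reuse, and check RNA binding against your reference.

Capacity in grams is feed concentration times volume fed at 5% breakthrough, minus the beads that escaped and those suspended in the holdup. Plot that against flow, choose the fastest flow with acceptable losses, and load to about 75% of its capacity. Confirm with RNA-loaded beads in clarified lysate last, because lysate can foul them.

You may run out of beads first, since a matrix can hold on the order of 100 g/L. For a chamber above roughly 40 mL, use a narrower section at the same depth, packing and velocity, then scale by area. Alternatively, accept a lower bound if it covers your batch's bead dose.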